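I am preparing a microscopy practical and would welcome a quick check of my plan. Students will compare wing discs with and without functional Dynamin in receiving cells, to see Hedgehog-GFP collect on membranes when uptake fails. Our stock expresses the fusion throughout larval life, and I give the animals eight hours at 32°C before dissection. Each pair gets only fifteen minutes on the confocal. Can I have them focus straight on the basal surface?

Your stock expresses throughout larval life, so a gradient already exists when Dynamin stops. Under those conditions Hedgehog does accumulate on basal membranes. Going straight there would mislead only if you were seeking protein induced at the start of the block, which forms apically biased puncta and lacks the basal buildup.

Keep your plan. Have students locate the basal surface next to the source, set the exposure on a blocked disc, and reuse it for the control. They can describe the difference as accumulation after sustained expression.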